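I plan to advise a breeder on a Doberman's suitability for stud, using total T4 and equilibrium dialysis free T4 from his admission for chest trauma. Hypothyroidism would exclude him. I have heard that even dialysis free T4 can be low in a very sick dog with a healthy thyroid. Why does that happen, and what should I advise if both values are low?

It does happen in acutely ill, hospitalised dogs with low total T4, but the cause is unsettled. Depending on the laboratory, reportedly about 40% to 97% of such dogs considered free of hypothyroidism have normal free T4. Kit differences or frozen storage might explain that spread, though neither has been shown to.

Ask your laboratory for its figure in that particular group, because figures covering all sick dogs flatter the test. If both values are low, postpone the breeding decision and retest him once recovered, two to four weeks after discharge.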